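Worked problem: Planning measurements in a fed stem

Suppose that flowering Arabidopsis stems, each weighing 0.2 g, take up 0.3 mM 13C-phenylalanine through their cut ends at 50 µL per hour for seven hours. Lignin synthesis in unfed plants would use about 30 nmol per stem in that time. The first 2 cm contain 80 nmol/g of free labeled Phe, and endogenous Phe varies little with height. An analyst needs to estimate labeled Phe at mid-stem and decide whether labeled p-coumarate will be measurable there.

The best starting estimate is about 3–4 nmol/g, obtained by dividing the basal concentration by 20–30. The base is rich in lignin-pathway enzymes and receives the solution first, so it probably removes much of the Phe before it can travel farther. Endogenous Phe is made within the plant, and its even distribution says nothing about delivery from the cut.

A mass balance gives a very different answer. Uptake totals 50 × 7 × 0.3 = 105 nmol, and subtracting 30 leaves 75 nmol, or 375 nmol/g. This is about a hundred times too high. Lignification appears limited by Phe supply, so fed stems consume more than unfed rates imply. Moreover, label that is unaccounted for need not be free Phe, or even remain in the stem.

The analyst should center the Phe standards near 4 nmol/g and cover roughly 0.2–100. Labeled p-coumarate should fall similarly steeply and may approach the detection limit. Because these ratios rest on limited evidence, a pilot on consecutive, rinsed 2 cm segments should settle both ranges. Flux measurements belong in the basal segment.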